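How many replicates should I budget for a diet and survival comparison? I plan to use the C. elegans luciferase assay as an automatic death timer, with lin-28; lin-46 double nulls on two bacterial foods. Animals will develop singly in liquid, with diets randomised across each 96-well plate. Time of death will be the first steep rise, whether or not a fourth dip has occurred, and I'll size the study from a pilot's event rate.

Best answer: Your calculation will inherit whatever the endpoint actually measures. When a stand-in for an outcome also responds to something else, replication gives a more precise estimate of the mixture. It can even make the wrong claim highly significant.

You are letting a rise stand for death, presumably because bursting increases luminescence. In this genotype, though, expect up to about half the animals to have an aberrant fourth molt. Counting their rises as deaths would inflate the pilot's early mortality, and a diet that affected molting could appear to affect survival.

A steep rise replacing the dip can mark failure to shed the pharyngeal cuticle, and it doesn't establish that the animal died at that moment. What generates the extra light remains unknown.

So use the pilot to validate the endpoint first. Separate rises that replace a dip from rises after a completed one. Stop after the events and recover trace-matched animals from both diets, with normal-trace controls. They must come from the wells, as this strain looks normal on agar. With differential interference contrast, examine heads for old cuticle attached through the mouth plug and vulvas for extruded tissue. Retained late-stage embryos argue against immediate death. Tally shedding failure and bursting separately, and base your replicate number on deaths that you have verified directly.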